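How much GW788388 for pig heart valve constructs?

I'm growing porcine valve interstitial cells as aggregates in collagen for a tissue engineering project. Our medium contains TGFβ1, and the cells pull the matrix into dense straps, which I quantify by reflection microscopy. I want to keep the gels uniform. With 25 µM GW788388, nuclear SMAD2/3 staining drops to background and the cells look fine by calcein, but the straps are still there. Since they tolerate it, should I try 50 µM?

Top answer: Try going down. GW788388 can restrain fibroblast remodeling at a few micromolar and lose that effect above roughly 10 µM, with no toxicity to warn you. Another inhibitor of this receptor, LY2109761, works near 2 µM but at 20 µM can cause remodeling by itself through MEK–ERK while SMAD stays off. Your stains therefore can't tell you that the dose is right.

Let the straps decide. Set up 0.25, 0.74, 2.2, 6.7 and 20 µM alongside your current dose, pretreating for 90 minutes and keeping DMSO identical and within 0.2%. Duplicate the set in medium lacking TGFβ1, and include solvent controls in both media. Extra straps with drug alone implicate the compound.

For each concentration, divide the drop in reflection from the TGFβ1 control by the gap between your two solvent controls. Look for inhibition that peaks and then fades. Use the smallest dose that controls straps and SMAD while sparing viability and not elevating phospho-ERK against total ERK.

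The ERK explanation is unconfirmed for GW788388, and valve cells may have a different window from human skin fibroblasts.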